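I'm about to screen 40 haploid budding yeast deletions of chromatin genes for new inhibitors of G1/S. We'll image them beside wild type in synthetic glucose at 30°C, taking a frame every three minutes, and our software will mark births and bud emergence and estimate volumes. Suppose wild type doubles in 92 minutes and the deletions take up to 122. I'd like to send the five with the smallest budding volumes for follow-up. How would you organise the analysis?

Rank them on G1 minutes at equal birth size, or your five places may go to strains that simply grow slowly. Wild-type daughters born at the same volume keep nearly the same average birth-to-bud time across media with doubling times of 86–124 minutes. Slower growth over that interval produces a smaller budding cell, which your ranking would mistake for inhibitor loss.

Track at least 100 daughters per strain. For each deletion and wild type, find the birth-size intervals holding 80% of their daughters, and cut the overlap into ten bins of equal width. Subtract the wild-type median duration from the mutant median in every bin, then average. The matching matters because slow cultures produce smaller newborns, which wait longer.

Timing doesn't settle everything, so calculate the difference in volume gain across the same bins. Reduced gain with unchanged timing is expected from slow growth, while a short G1 with ordinary gain is probably spurious. Give your follow-up places to deletions that reduce both, and confirm them with 300 or more daughters each.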